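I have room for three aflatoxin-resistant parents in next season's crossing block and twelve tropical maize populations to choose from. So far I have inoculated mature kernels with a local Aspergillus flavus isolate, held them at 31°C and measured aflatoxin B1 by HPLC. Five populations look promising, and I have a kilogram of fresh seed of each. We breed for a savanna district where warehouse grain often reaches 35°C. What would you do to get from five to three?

Retest all five at 35°C, alongside a fresh set at 31°C, before you drop any. Your present data show resistance at only one temperature. Four degrees higher, the fungus can still make abundant aflatoxin, and kernels that seemed well protected may end up as contaminated as susceptible ones.

1. Check the warehouse and harvest records, and adjust the upper temperature if 35°C does not represent the hot periods.
2. Make temperature the only difference. Use 10 g of intact, viable kernels per flask at 25% moisture, gas-permeable stoppers, your local isolate and five days of incubation. Run both temperatures together on two occasions, with at least three replicates each time.
3. Put resistant and susceptible checks in both incubators. They must separate at 31°C. Keep the hot data even if they converge, since that may be a real loss of resistance.
4. Add killed kernels at each temperature. A rise in toxin confined to living kernels points to weakened host defences, whereas little toxin even in killed kernels points to a suppressed fungus. Autoclaving may also harm wax and cuticle, so this control cannot single out the embryo's role.
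5. Record sporulation as well as toxin. Kernels bearing few spores can still be heavily contaminated.
6. Fit population, temperature and their interaction to the log-transformed values, and compare populations within each temperature. Write down the higher of each population's two toxin means, and favour the three for which it is smallest. If all five fail in the heat, look for other sources.
7. Challenge your choices separately with a shallow cut over the embryo, because damage can also erase an advantage.

Heat-related failure has been examined in very few maize types, so only the retest will tell you whether yours are affected. Preharvest resistance will still need confirming in the field.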